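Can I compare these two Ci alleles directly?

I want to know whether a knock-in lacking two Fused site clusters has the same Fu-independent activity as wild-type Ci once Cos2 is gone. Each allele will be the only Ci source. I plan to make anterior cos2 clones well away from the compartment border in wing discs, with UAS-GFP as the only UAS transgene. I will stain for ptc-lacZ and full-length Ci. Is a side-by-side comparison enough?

Most people would simply compare reporter intensity between the two sets of clones, and that is the right approach here.

Clones lacking Cos2 can mislead when you overexpress membrane-tethered Fu and ask whether a variant responds. That treatment can stimulate wild-type Ci while leaving a variant missing Fu sites unchanged or less active, even though it responds with Cos2 present. Such a question needs additional tests with the scaffold intact and at the border.

Your clones express only GFP from UAS, so there is no added Fu to produce that effect. Plain cos2 clones are a good test of Fu-independent activity, which is exactly what you are asking about.

Process both genotypes together and use identical imaging settings. Measure mean ptc-lacZ within the marked clones, subtract background, and divide by the signal at control anterior-posterior borders from the same experiment. Compare across several discs per allele. If the variant is lower, your full-length Ci stain will help you tell reduced activity from reduced abundance.

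Go ahead with the crosses as planned, and report the result as Fu-independent activity in the absence of Cos2.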